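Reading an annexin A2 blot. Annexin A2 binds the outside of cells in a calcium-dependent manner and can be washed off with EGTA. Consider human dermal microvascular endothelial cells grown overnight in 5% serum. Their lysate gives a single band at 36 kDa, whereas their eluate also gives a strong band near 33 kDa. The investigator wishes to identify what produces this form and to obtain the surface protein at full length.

One band need not mean one protease. Plasmin clips the N-terminus of annexin A2, but a chymotrypsin-like activity, probably supplied by serum, can account for most of the smaller form. Their likely sites lie five residues apart, so the products overlap, and inhibiting either enzyme leaves cleavage by the other.

Preservation therefore calls for both inhibitors. Strip the cells for 20 minutes at 4°C with 10 mM EGTA in calcium- and magnesium-free Hank's solution. Return them to medium already containing 30 µM freshly added chymostatin and 0.66 µM α2-antiplasmin for up to 24 hours. Run untreated and single-inhibitor wells in parallel, together with an unstripped series, in which plasmin's role is less apparent.

Blot the eluates with a C-terminal antibody beside lysate of stripped cells. A fragment that merely moves or sharpens points to a remaining protease, whereas effective protection leaves nearly everything at 36 kDa.

This account rests on qualitative blots of a single line, and the chymotrypsin-like enzyme remains unidentified. Repeat the comparison for each cell type and serum lot.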